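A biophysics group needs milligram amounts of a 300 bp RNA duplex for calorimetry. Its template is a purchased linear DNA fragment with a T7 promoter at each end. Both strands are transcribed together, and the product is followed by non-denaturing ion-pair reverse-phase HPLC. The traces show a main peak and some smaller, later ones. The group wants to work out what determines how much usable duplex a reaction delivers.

Each duplex requires one complete transcript of each strand. On this fragment, the polymerases making them cross the same DNA in opposite directions, so they probably obstruct each other. Enlarging the reaction preserves that conflict.

Removing it requires separate DNA for each direction, hence two target copies. Put two T7 promoters between the copies, about 225 bp apart and facing outward. The leftward polymerase makes antisense RNA and the rightward one makes sense RNA only if both copies have sense on top, so they must be direct repeats. This change matters most, giving roughly three to seven times as much duplex.

Next consider the ends. Run-off transcription gives more apparent multimers, which elute late. Three terminators beyond each copy reduce these, but stopping at several sites leaves uneven single-stranded tails. Therefore, treat with DNase and RNase T1 before purifying.

Usable mass in µg is then A260 × 46.5 × dilution factor × volume in mL × full-length fraction.

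Collisions and multimer identity are inferences, so confirm the benefit by running both templates at equal molarity.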